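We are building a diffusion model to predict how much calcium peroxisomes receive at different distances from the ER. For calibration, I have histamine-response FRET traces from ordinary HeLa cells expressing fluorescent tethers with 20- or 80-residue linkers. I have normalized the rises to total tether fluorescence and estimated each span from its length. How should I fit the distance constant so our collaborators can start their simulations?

Hold off on fitting, because that constant would absorb more than distance. Linkers can alter how much tether arrives at peroxisomes and whether those organelles cluster centrally. Dividing by total fluorescence corrects neither. Meanwhile, native ACBD5 bridges can make unequal constructs look alike and flatten your curve.

Build the calibration in this order.

1. Record each tether and a non-bridging reference after 72 hours of either ACBD5 or control siRNA, checking depletion on a blot and detachment by tracking unstimulated peroxisomes.
2. Retain the range where constructs share peroxisome-bound signal and peroxisome distance from the nucleus.
3. Extract starting ratios, maxima and their differences for both peroxisomal and cytosolic sensors, since tethers can shift resting values.
4. Estimate rescue and the construct-by-depletion interaction, with each independent transfection counting once.
5. Measure gaps and contact extent by electron microscopy, as predicted spans may be wrong.

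Fit distance only if gaps differ and targeting, position, contact extent and cytosolic responses are comparable. Otherwise, send your collaborators construct-specific responses. This approach has sparse support, so check its feasibility with a pilot. Even two measured gaps cannot establish the curve's shape or an optimum.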